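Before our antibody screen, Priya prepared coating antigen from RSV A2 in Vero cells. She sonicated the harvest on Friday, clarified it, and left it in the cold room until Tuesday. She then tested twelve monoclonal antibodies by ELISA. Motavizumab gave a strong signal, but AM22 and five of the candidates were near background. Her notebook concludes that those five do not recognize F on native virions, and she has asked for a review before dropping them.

Keep the five candidates. Untreated virions lose prefusion F spontaneously, and sonication plus four cold days would leave almost none. Motavizumab binds either conformation, so its signal gives no reassurance.

Confirm that AM22 detects stabilized prefusion protein. Then repeat with a cold, unsonicated harvest, timed by the AM22-to-motavizumab ratio from around 60 hours after infection, and test that day. If the antigen must wait, fix it fresh with roughly 0.05% formaldehyde for 12–24 hours at room temperature. Much less permits refolding, while much more destroys binding. This window rests on limited evidence, so test neighboring concentrations.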